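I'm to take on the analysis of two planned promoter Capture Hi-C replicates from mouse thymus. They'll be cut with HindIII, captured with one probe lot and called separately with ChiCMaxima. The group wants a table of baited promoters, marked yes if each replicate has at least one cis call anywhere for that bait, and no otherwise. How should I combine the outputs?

Probe batch differences would be the first worry, but there's only one lot. What catches my eye is that I'm intersecting peaks from independent, sparse samples, where chance can nudge a summit sideways. In Capture Hi-C, one loop can turn up on different other-end fragments, so exact joins understate agreement. The extent varies among labs, and for a loop list I'd check nearest-call distances before setting a tolerance near 20 kb.

That shifting may well happen here. To do harm, however, it needs the other end's position to enter the answer, and this table asks only whether a bait has any call. A call that moves five fragments still belongs to the same bait, so the entry stays yes.

An ordinary join will do. I'll reduce each cis list to its unique bait IDs, intersect the two sets, and mark those promoters yes and the rest no.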